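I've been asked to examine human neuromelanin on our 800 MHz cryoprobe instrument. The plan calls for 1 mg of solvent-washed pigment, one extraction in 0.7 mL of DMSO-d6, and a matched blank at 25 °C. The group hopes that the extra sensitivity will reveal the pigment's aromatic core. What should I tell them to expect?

Everything in the tube will be attributed to one source. When a detector pools a target with its surroundings, greater sensitivity just strengthens both. I'm reminded of heart imaging, where glow that probably comes from deeper muscle is read as late activity in the thin wall above it. My equivalent is material clinging to the pigment, whose aromatic peaks we could mistake for the core.

I'll tell them that the proton-poor core is effectively invisible at 400 MHz and may well remain so on our instrument, and that a first extract may show a 7.2 ppm peak which later extracts lose. I'll stir very slowly for 48 hours, then re-extract the pellet two or three times. With about 5% dissolving, I'll suppress water and set the scan count by dolichol's 5.1 ppm signal. Before assigning any survivor, I'll check that it diffuses no faster than that signal.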